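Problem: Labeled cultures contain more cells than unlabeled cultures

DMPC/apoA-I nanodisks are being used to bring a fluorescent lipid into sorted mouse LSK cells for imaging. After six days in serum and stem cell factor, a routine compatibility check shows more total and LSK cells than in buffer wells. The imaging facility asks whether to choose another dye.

Blaming the dye could mean replacing a harmless label while keeping the cause. Empty disks can themselves raise both counts without detectably stabilizing β-catenin, despite HDL's suppression of progenitors in fat-fed mice.

Run buffer, dye-free disks and labeled disks together, matching disk composition, dose and feeding. Compare viable totals and LSK numbers (viable total multiplied by LSK fraction). Dye-free divided by buffer measures the carrier's effect, while labeled divided by dye-free measures the dye's. Evidence for carrier-driven growth is thin, so confirm it across independent sorts before switching labels.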